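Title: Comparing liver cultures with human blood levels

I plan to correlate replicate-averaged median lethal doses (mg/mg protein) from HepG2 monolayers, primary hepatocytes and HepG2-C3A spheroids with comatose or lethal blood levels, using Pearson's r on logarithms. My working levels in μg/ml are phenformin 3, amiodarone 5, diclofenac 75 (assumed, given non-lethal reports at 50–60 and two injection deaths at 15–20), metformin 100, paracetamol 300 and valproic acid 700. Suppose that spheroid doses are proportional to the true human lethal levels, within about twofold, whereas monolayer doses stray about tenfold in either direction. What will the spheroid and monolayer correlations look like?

Pearson's r responds to the spread between drugs relative to the scatter around a line. The six blood levels have base-ten logarithms of about 0.48, 0.70, 1.88, 2.00, 2.48 and 2.85, with a standard deviation of 0.95. Twofold scatter is about 0.3 log units, whereas tenfold scatter is one log unit, as large as the signal itself. A constant conversion between dose per milligram of protein and blood concentration changes only the intercept.

The assumed diclofenac level could add misleading scatter. However, it lies near the centre of the range, where it has little leverage. If the true value were 15–20 μg/ml, the entry would be wrong by about 0.6 log units. That alone would reduce a perfect correlation to about 0.96, and a realistic spheroid correlation to the low 0.9s. An error well beyond tenfold would be needed to erase the expected advantage, and the quoted reports do not suggest one.

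The small panel could also give a high correlation by chance, particularly because phenformin and amiodarone sit well below the other four. With no underlying relationship, r would centre on zero but exceed about 0.81 in magnitude one time in twenty. Monolayers with tenfold scatter retain some relationship, so one could occasionally look impressive. This limits how firmly six drugs can establish superiority, but does not change the expected ordering.

As a rough estimate, r is the signal's standard deviation divided by the square root of the summed signal and error variances. The spheroids should therefore give a tight line with a slope near one and r around 0.95 or slightly higher. The monolayers should give a loose positive trend with r around 0.7, plausibly anywhere from 0.2 to 0.9 and often not significant. Repeating the calculation with diclofenac at 17.5 μg/ml should leave that contrast intact.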